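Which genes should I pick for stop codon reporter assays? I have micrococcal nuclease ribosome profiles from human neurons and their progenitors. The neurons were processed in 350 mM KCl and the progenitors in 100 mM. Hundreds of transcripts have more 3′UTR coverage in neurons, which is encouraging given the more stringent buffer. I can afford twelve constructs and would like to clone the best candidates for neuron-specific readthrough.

Hold off on cloning, because your buffers could produce that difference. High salt is no purity filter here. Footprints in 3′UTRs survive it but succumb to digestion, so their share tends to be higher at 350 mM than at 100 mM, without implying translation.

Reprofile both cell types at one salt concentration, titrating nuclease until gradients and footprint lengths match. Rank genes by their 3′UTR share of reads only then. Not every lab sees this effect, so also run one neuronal lysate at both concentrations to check it.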